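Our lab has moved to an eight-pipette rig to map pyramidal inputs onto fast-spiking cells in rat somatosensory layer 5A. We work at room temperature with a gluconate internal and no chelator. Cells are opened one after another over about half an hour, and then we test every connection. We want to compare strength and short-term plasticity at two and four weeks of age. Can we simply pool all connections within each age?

Pooling would mix synapses at different stages of dialysis. At this connection, holding the pyramidal cell in whole-cell mode appears to raise release probability, even without chelator. Expect EPSPs to nearly double over 20–30 minutes, with fewer failures and a lower paired-pulse ratio (PPR). Your first cell may have plateaued before you open the last, and mild facilitation may already have disappeared.

1. Timestamp every break-in. Open interneurons first and test each pyramidal cell immediately, so that assembling the cluster doesn't consume its early window.

2. Follow untreated connections for about 50 minutes, evoking spike pairs at 10 Hz every 7–10 seconds. Do this for each age and connection type. The equivalent layer 2/3 input stays stable, so related synapses are poor guides.

3. Find the plateau by averaging five-sweep bins and normalising to the last ten minutes. Within connections, compare early and late failure fractions and PPR, calculated as mean EPSP2 divided by mean EPSP1. Growth with both falling suggests increased release. Initially unreliable connections show changes in failures best.

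4. Establish the source by swapping partners, since postsynaptic changes can also affect PPR and failure detection. Hold an interneuron for at least 45 minutes, then use a spare pipette on a fresh connected pyramidal cell. Separately, retain a pyramidal cell and patch a fresh interneuron. Expect only the new pyramidal cell to restart growth, in which case postsynaptic spermine is unlikely to help. This check matters because the existing evidence is sparse. Loss of a mobile calcium buffer is plausible but unproven.

5. Before any manipulation, allow 30 minutes from presynaptic break-in, then confirm a flat baseline of 50–100 sweeps. Exclude recordings with access resistance changes above 15%.

6. Compare ages at matched dialysis times, reporting early and plateau values separately. The early ones are probably closer to the undisturbed synapse. Check that any age difference holds in both windows.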